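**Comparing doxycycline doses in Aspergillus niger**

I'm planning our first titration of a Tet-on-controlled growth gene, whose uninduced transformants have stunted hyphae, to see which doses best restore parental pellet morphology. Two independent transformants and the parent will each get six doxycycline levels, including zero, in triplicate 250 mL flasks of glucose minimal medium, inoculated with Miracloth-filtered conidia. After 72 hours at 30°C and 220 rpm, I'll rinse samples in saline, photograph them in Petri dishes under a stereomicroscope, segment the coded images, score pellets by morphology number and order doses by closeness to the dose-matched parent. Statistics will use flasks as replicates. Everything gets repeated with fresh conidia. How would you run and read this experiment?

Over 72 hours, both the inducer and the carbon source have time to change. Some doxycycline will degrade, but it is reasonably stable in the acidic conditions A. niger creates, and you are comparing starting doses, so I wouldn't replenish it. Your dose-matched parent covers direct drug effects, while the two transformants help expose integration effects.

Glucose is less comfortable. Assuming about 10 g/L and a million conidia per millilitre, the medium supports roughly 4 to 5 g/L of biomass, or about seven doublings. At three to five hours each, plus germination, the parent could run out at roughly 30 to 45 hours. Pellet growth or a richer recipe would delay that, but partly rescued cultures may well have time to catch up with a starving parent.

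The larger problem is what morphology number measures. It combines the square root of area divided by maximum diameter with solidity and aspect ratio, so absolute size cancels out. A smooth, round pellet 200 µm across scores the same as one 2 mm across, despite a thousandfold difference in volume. Can changes in shape cancel as well? For near-elliptical outlines, the score depends on solidity divided by aspect ratio. A pellet with solidity 0.90 and aspect ratio 1.50 therefore scores the same as a rounder, rougher one at 0.81 and 1.35. Restoring growth to stunted hyphae could plausibly cause just that shift, because uneven outgrowth makes a smooth edge ragged. The number might stay flat across doses that are really helping, and adding diameter would still leave you misreading shape.

I would keep the cultures and the 72-hour harvest, since glucose exhaustion is conjectural and the ranking can be reported for that endpoint. Order the doses by their separate gaps from the matched parent in diameter, aspect ratio and pelleted percentage, reporting any conflicts. Then plot solidity alone and check it against the pellet edges, using it only if it tracks recovery, because a fall could mean that healthy hyphae are returning.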